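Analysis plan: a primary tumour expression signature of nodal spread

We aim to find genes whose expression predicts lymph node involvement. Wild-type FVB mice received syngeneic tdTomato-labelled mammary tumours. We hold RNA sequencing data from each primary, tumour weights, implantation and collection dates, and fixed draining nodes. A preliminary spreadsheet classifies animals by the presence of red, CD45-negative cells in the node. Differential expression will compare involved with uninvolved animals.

Outcome labels will be reassigned before any genes are tested. In these hosts, follicular dendritic cells accumulate tumour-derived tdTomato whether or not metastasis has occurred. Being CD45-negative, they satisfy the preliminary definition. Metastasis-free animals would consequently enter the involved class and dilute true expression differences.

Each node will be sampled throughout and stained for CD21/35, IgD and DAPI. Reticular reporter on CD21/35-bright follicular networks will be recorded separately and will not contribute to the outcome. Adjacent CD169 and LYVE-1 sections will identify macrophage uptake and lymphatics. An assessor blinded to the sequencing will count intact, nucleated, marker-negative cells with reporter throughout the cytoplasm. Our prespecified cutoff is one confirmed cluster. Positive calls confined to follicles will require confocal review.

Involved and uninvolved mice will be compared within matched bands of primary weight, so that the signature does not simply describe large tumours. Days since implantation will be reported for both classes.

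Because the error rate of the preliminary rule is unknown, we will tabulate how many labels change. Only the revised labels will enter the expression model.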